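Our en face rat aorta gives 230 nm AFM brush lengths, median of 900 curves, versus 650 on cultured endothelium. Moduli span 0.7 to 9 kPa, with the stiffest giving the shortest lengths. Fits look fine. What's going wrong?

My best bet is that you're pooling covered and bare sites. Bare cells often stiffen with depth, which the model misreads as a short brush on a stiff cell.

First, fit a two-component Gaussian mixture to log modulus and log length, keeping curves without a modulus plateau. Check that the clusters are distinct and map as patches. Take length only from the long, soft cluster, checking stability across force windows. Refit the rest with Hertz near contact. These lack a detectable brush, and hyaluronidase should move more curves into their cluster.

Also check position and time. Stiff patches near cuts or pins suggest damage, so measure centrally, minimise stretch and keep tissue submerged. Shortening over time suggests shedding, so work faster and add 1% albumin. Confirm cells remain with CD31 staining.

If covered sites still give 230 nm, accept it, as cultured cells needn't match tissue. Report covered fraction and covered-site length separately per animal.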